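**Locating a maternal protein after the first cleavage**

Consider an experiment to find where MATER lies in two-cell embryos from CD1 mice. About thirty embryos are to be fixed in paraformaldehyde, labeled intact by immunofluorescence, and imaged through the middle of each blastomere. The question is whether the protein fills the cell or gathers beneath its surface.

Stain on the day of fixation, giving the primary antibody one hour at room temperature. The customary overnight incubation is misleading here, because it gives MATER a false cortical ring and leaves the interior faint. Laboratories differ in what they find, so stain part of the same batch overnight and compare at matched microscope settings. Mild apical enrichment may be real, since the cytoplasmic lattices are denser there, but confirm any cortical concentration in sections. Use the embryos stained on the first day to describe where MATER lies.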